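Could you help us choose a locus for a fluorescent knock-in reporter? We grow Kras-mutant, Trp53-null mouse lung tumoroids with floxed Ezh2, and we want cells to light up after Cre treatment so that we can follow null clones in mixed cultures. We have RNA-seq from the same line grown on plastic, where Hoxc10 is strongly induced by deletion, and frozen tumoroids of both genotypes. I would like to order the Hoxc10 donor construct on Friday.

Choose the locus from tumoroid data before ordering anything. Hox genes that switch on in Ezh2-null monolayers tend to stay silent in these tumoroids, where their promoters keep residual H3K27me3, so your reporter would probably stay dark.

Sequence the frozen samples, compare null with control, and inspect absolute counts. Map H3K27me3 in tumoroids too, then shortlist induced genes whose peaks disappear or fall at least twofold. Expect lung-lineage genes such as Foxp2. Build the donor for a candidate that is low in controls and expressed strongly enough in null tumoroids to image.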